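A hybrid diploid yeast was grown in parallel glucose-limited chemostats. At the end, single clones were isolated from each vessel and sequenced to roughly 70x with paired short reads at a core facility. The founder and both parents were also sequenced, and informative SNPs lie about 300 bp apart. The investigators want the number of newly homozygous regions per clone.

Require at least ten consecutive SNPs homozygous for the same parent before counting a region, and test that requirement against spores from these clones. Both steps follow from the way reads become genotypes.

A caller recognizes heterozygosity by seeing both alleles. When reads from one homolog align poorly, nearby sites can all lose that evidence together. Unique mapping and indel realignment do not remove every such error. For runs of k markers, therefore, observed(k) = real(k) + false(k). Because real events are rare and errors are local, the false term matters most at small k, particularly two or three.

1. A site can only lose variation it once had, so use markers heterozygous in the founder and callable in every clone.
2. Missing DNA also removes an allele, so find same-parent runs and examine their depth for deletions or chromosome loss.
3. Joining short false runs could manufacture a long one, so apply the minimum before merging. List shorter runs as candidates, with no mechanism and no place in the count.
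4. Meiosis separates the alleles into easily genotyped haploids, so sequence all four spores of a tetrad from several clones. A homozygous region must give 4:0. A 2:2 pattern, or an occasional 3:1 from meiotic conversion, shows that both alleles remained.
5. Estimate f(k) = contradicted runs / tested runs, and choose the smallest cutoff with no contradictions at or above it. If n independent runs pass there, the 95% upper error bound is about 3/n.
6. Similar data have similar errors, so use this cutoff for all comparably sequenced clones, including those without four viable spores.
7. Report counts across cutoffs. A run spans about (k − 1) × spacing, or 2.7 kb for ten markers here, so shorter real events are often missed. Confirm those through spores or Sanger sequencing and report them separately. Filter on SNP count, since dense markers can support short regions.

Ten itself is an empirical default with thin support. Recalibrate whenever the caller, depth, marker density or platform changes.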